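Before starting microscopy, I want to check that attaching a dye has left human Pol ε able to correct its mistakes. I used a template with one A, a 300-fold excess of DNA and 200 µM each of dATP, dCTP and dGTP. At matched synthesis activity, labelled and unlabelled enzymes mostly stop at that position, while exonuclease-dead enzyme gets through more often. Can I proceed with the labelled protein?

Yes, the straightforward reading holds. Proofreading loss can be concealed at template C without dGTP, because even intact Pol ε readily inserts A and moves on. You challenged it at template A, so that concern does not apply. Quantify 100 × full-length / (full-length + stalled) for each enzyme. Template effects are not uniform across laboratories, so check that the numbers bear out the separation between your controls. If labelled and unlabelled values agree, treat proofreading as preserved in this assay and start imaging.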